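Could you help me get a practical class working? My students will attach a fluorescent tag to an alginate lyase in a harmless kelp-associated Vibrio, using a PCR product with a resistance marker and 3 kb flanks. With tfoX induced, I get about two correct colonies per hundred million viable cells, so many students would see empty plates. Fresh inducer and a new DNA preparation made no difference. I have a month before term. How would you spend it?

The usual first move is deleting the nuclease gene dns, but sparing DNA helps little if cells cannot import it. Import also depends on a second regulator, QstR, which your strain may underproduce. Start by cloning qstR after tfoX under the same promoter. Test that construct, your present plasmid and empty vector in replicate with 300 ng of donor each, scoring transformants per viable cell. Your occasional correct colonies are encouraging. A hundredfold improvement is possible but sparsely documented, so rehearse before term and keep the deletion in reserve.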